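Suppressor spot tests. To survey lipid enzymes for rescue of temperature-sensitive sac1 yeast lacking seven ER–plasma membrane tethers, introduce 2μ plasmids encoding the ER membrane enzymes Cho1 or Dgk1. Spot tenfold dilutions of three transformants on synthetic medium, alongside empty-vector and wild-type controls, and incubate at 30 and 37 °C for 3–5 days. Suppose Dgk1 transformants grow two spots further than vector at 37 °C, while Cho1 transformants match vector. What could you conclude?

Let's first ask what a spot test relies on. It was developed for yeast that disperse into countable cells, keep their plasmids under selection, and form colonies within a few days. Our tether mutant is sickly, but it is still such a yeast, and we compare it with the same strain carrying empty vector. The 30 °C plate shows whether loading and baseline growth are comparable, and three to five days allows for slow growers. Two tenfold spots is roughly a hundredfold difference, well beyond likely loading error.

We might wonder whether overproducing an ER membrane protein simply expands the ER until it touches the plasma membrane, replacing the missing tethers regardless of enzyme activity. To explain our result, those chance contacts would have to be extensive and functional enough to restore growth with seven tethers missing and Sac1 impaired. That is a lot to ask of untethered membrane. Cho1 is also an ER membrane protein on the same type of plasmid, and it does nothing, which argues against a generic effect, although the two proteins may not be equally abundant. Excess Dgk1 can expand nuclear and ER membranes, but it does so by making phosphatidic acid, so that route would itself be a consequence of its lipid activity. Nonspecific membrane crowding is therefore an unlikely explanation.

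Given comparable spots at 30 °C, we can conclude that DGK1 is a multicopy suppressor of this strain's growth defect at 37 °C, by roughly a hundredfold on the dilution series, while CHO1 gives no detectable rescue under these conditions. The wild-type row tells us how complete the rescue is. The likeliest reading is that shifting diacylglycerol towards phosphatidic acid helps these cells, whereas extra phosphatidylserine synthase does not. A catalytically inactive Dgk1 would be the natural next step for establishing that mechanism.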